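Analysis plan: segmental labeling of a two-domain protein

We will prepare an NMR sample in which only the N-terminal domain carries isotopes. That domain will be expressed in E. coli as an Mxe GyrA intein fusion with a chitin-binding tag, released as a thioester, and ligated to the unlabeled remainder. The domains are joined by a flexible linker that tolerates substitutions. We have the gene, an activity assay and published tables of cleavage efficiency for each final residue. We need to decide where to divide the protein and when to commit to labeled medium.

The first-choice fragment will end in a native linker glycine, or a substituted one if necessary. A second junction will be cloned as a backup.

The tables discourage Gly and favor Lys, Arg or Gln, but thiolysis is only one term in the yield:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

At 25–37 °C, the favored residues can lose nearly half the fusion to hydrolysis inside the cell, leaving a fragment that cannot ligate. Gly tends to lose under about a tenth and still releases well with concentrated MESNA. The evidence is narrow and results differ between laboratories, so we will verify the choice without isotope.

1. We will express both constructs at 25 °C for about six hours and run a thiol-free gel. The fraction lost is i/(i + f), where i and f are the free intein and fusion band intensities, each divided by its molecular mass.
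2. If losses are high, we will move the junction or try 18 °C. Because cooling lowers expression, we will compare intact fusion per liter.
3. We will bind the fusion to chitin without thiols and cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. We will check the beads for uncleaved fusion and confirm a product mass 124 Da above the free acid.
4. We will examine the cysteine partner too. Ssp DnaB fusions can cleave extensively in cells, so we may expose the cysteine with a protease.
5. We will trial-ligate as near 1 mM as solubility permits, recovering unreacted fragments for another round. For a homodimer, the fully ligated fraction is about the efficiency squared.
6. We will assay the product's function before ordering isotope.

If soluble fragments still ligate poorly, we will consider split-intein trans-splicing in vitro, which may alter several linker residues.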